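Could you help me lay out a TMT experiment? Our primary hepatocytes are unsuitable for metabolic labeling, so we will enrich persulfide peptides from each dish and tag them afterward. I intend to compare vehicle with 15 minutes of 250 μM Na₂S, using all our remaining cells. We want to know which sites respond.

Each reporter signal reflects persulfides already present plus whatever treatment adds. A short sulfide exposure may add almost nothing detectable, even where polysulfide raises most sites.

Before committing your hepatocytes, run a small TMT pilot containing vehicle, your Na₂S pulse, and 200 μM Na₂S₄ for 30 minutes. Normalize to non-cysteine peptides from unenriched input. Proceed if sulfide raises the ratios, vary its dose and duration if only polysulfide does, and troubleshoot if neither does.

This check matters because findings are mixed. Sulfide salts can raise total persulfidation in some cells over 1 to 24 hours, and the discrepancy remains unexplained.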